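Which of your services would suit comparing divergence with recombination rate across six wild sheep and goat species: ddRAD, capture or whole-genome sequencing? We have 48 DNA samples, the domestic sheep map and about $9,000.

Whole-genome sequencing is the best fit. It gives you enough sites in every window to measure divergence precisely, and lets you measure diversity within species, which helps separate linked selection from mutation effects.

Your budget allows about $187 per sample. Sequencing all 48 at 10x takes roughly 1.3 Tb, which could be tight once libraries are included, so the final design depends on a quote. In order of preference, I would consider:

1. Whole genomes from the best four animals per species at 12 to 15x. Divergence estimates gain little from additional individuals.
2. Whole genomes from all 48 at about 5x, analysed with genotype likelihoods, if population structure also matters.
3. Capture, if the DNA is degraded or comes from faeces, although baits add cost.
4. ddRAD, only if cost becomes overriding, because restriction site loss between sheep and goats biases divergence downward.

Use paired 150 bp reads, spread species across library batches, and analyse 1 Mb windows on the assembly matching your sheep map. Check the results against the goat reference too, since mapping bias and chromosome fusions could affect the comparison.

For the quote, send each sample's species, source, concentration and integrity. Favour unrelated animals without domestic ancestry, and check public archives first, as existing genomes could stretch your budget.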